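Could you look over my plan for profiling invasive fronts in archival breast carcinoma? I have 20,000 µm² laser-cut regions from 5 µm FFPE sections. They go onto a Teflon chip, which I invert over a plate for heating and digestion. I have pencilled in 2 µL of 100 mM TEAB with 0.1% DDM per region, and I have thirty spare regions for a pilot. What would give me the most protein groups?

Change your starting mixture to 13 µL of 25 mM TEAB with no DDM.

Your recipe suits a plastic vessel, where detergent keeps protein off the walls. A drop suspended from Teflon probably loses little that way, and DDM weakens the surface tension supporting it. Expect protein counts to decline with increasing dose, without a low-dose optimum. Adding it after heating does not avoid the cost. The larger volume also matters, since even an enclosed drop loses about 1 µL.

Invert over a prechilled plate, heat at 90 °C for 40 minutes with the block lid off, and cool for five minutes. Digest with 2.5 µL of 10 ng/µL trypsin/Lys-C for an hour at 37 °C, still inverted.

Not every lab sees the detergent penalty, so spend your spares measuring it. Assign ten matched regions each to 0%, 0.02% and 0.1% DDM, all in the new buffer and volume. Include reagent and empty-membrane blanks, search the groups separately, and compare identifications, variability and missed cleavages.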